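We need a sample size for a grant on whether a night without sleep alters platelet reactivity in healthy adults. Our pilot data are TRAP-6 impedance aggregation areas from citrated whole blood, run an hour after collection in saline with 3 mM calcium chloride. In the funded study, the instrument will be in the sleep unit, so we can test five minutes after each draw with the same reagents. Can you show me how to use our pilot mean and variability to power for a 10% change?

Settle the assay conditions before calculating, because your pilot describes rested blood. Moving to five minutes with that calcium diluent could remove nearly a third of the TRAP signal. Saline without calcium suffers no comparable early deficit and apparently overtakes it, so neither option can be assumed to match your pilot mean or spread.

The simplest solution is to keep the one-hour wait and the calcium at every visit. If you need immediate readings, change to plain 154 mM NaCl and repeat the pilot at five minutes. As the evidence for this switch is modest, test both diluents on each pilot donor at five and 30 minutes, and examine the mean paired differences and their confidence intervals.

Under your chosen conditions, measure volunteers on two separate days. Let s be the standard deviation of their between-day differences, and let Δ be 10% of the mean area. For a paired design with 80% power and two-sided 5% significance, n ≈ 7.85 × (s/Δ)². Add a few participants for the small-sample approximation and dropouts, and record every draw-to-test delay.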